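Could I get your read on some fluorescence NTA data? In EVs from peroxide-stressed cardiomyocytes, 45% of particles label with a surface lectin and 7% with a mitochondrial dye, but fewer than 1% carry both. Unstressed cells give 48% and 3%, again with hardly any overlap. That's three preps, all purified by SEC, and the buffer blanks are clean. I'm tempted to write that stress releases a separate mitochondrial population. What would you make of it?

A separate population is plausible, but I wouldn't claim it yet. Independent labeling would give only about 3% double positives after stress and 1.4% without, so missed colocalization could explain the gap.

Did both stains go in together? Concanavalin A added with MitoLite can nearly abolish the mitochondrial signal, hiding double positives. Your pair may differ, so first compare single, simultaneous and sequential stains of one prep. For sequential staining, try an hour with the mitochondrial dye before adding lectin. If either count stays below its single stain, titrate the other probe down.

Next, check that you can detect overlap, using dual-color beads and then EVs stained with the same lectin in two colors. With sequential recording, particles drift or bleach between channels, so shorten acquisition and try reversing the laser order.

Also run dye alone and stained unconditioned medium, with and without peroxide, through your full workflow. Dye aggregates would look lectin-negative, and buffer blanks won't reveal them.

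If those pass, confirm that 0.1% Triton X-100 removes the mitochondrial signal (lectin signal may survive), then deplete with lectin beads and blot both fractions for TOMM20 and COX IV. Markers remaining unbound while lectin-positive particles disappear would support your interpretation independently of the dye, which may respond to oxidation or membrane potential. Check viability and report particles per viable cell, since dying cells also shed mitochondrial fragments.

For now, provided single stains agree, I'd write: "Peroxide stress increased the mitochondrial dye-positive fraction from 3% to 7%, with little detectable lectin colabeling."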